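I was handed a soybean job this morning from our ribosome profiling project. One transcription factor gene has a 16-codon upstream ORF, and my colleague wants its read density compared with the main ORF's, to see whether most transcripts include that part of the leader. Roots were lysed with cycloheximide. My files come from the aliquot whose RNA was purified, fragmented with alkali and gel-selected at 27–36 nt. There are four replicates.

A tiny uORF and that gel window make me pause. With ribosome footprints, selecting 27–36 nt drops the 21–25 nt pieces left by ribosomes with empty A-sites. Those can cluster around start codons, so the uORF would probably read low. Findings vary among labs, and for footprints I would collect 20–38 nt and check the effect myself.

But what set the fragment lengths in my files? Alkali did, after the ribosomes had been stripped away. A fragment's length therefore has nothing to do with A-site state, and the gel cannot have selected against any kind of ribosome. These are ordinary RNA coverage data, which suit a question about transcript structure.

So I'll do the usual calculation. I'll count uniquely mapped reads in each region, divide by mappable length, and take the uORF-to-main-ORF ratio in every replicate. I'll also view coverage along the whole leader, since such a small interval is noisy and coverage often thins near transcript ends. I need neither new libraries nor a footprint correction.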